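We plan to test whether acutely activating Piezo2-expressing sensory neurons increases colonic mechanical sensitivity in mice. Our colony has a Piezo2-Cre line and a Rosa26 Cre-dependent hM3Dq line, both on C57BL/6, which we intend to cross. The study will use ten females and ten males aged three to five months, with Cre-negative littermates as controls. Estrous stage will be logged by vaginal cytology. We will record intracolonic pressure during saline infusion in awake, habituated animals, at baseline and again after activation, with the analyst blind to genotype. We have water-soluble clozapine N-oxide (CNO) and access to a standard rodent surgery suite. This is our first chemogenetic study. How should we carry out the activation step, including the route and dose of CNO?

Before choosing a dose, consider which cells your cross would make responsive. Cre permanently switches on the Rosa26 allele in any cell that has expressed Piezo2, and in its descendants. That should include proprioceptors, airway sensory neurons, gut enterochromaffin cells and some vascular cells.

Now consider the pressure trace. It rises when the abdominal wall contracts in response to distension, but also with colonic contraction, altered posture or laboured breathing. Systemic CNO could therefore mimic hypersensitivity through several routes, and might dangerously disturb breathing. Cre-negative littermates would not resolve this, because they lack all these receptor-driven effects.

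Would local dosing help? CNO in the colon would reach enterochromaffin cells first, and their serotonin can alter both motility and sensation. Intrathecal CNO would still reach proprioceptors. A lower dose would not select the right cells either, so the restriction has to come from where the receptor is expressed.

Other worries are smaller. Conversion of CNO to clozapine is covered by giving controls the same modest dose. Estrous stage is logged, and habituation and blinding address handling stress and scoring bias.

I would skip the cross and inject a retrogradely transported AAV carrying Cre-dependent, fluorescently tagged hM3Dq under a neuronal promoter into the distal colon wall of adult Piezo2-Cre mice and Cre-negative littermates. After four weeks, record baseline, give freshly dissolved CNO at 1 mg/kg intraperitoneally, and repeat the infusion thirty minutes later, comparing the change between genotypes. This narrows your claim to neurons supplying the colon.

I am confident this is more interpretable than the cross, but less sure of viral efficiency, so begin with a small pilot containing two checks. Confirm that expression reaches the relevant dorsal root ganglia with little enteric or vagal labelling, and confirm that CNO without infusion leaves breathing, posture and resting pressure essentially unchanged. If both hold, a larger response to distension would support increased mechanical sensitivity.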